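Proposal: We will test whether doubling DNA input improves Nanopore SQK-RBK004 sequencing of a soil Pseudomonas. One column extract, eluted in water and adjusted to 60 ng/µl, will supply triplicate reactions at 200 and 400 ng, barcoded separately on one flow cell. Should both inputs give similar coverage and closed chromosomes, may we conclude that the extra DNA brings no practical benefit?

Review: Doubling the mass also doubles the extract volume, and an inhibitor carried in that volume could cancel a real gain. This is a concern with Qiagen EZ1 eluate, which reportedly hampers the rapid kit above 2 µl, perhaps because of sodium azide. Its users should stop at that volume, even if it supplies only about 125 ng.

That explanation requires the buffer to be present, and your DNA is in water, which may fill the entire 7.5 µl. Pipette 3.3 and 6.7 µl as intended, and make each up with water. Similar results would support using 200 ng for this strain.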